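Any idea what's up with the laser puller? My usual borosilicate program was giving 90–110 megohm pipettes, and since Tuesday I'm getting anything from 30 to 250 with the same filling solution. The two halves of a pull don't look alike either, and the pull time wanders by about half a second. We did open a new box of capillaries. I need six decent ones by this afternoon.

I'd suspect the new capillaries first, given the timing. Compare the label with the old box for outer and inner diameter, glass type and internal filament, then pull five from the old box, or borrowed known good stock, noting the pull times. If those are consistent, make today's six from that glass. The wrong size would mostly shift your average, so this much scatter suggests uneven, bowed or dirty glass. Roll a few on a flat surface, discard any that wobble, and wipe the rest with ethanol and let them dry.

If the old glass misbehaves too, look at the mounting, which fits the mismatched halves well. Clear any glass chips from the grooves, make sure both clamps grip without slipping, and check that the two bars slide freely and their cables sit on the pulleys.

Next comes uneven heating. With the power off, inspect the mirror behind the capillary for dust or deposits, and clean it only as the manual describes. Then let the puller warm up for 15–30 minutes and leave a consistent minute or two between pulls. If the halves still differ with good glass and clean grooves, it probably needs alignment, which is a service job. Don't open the laser housing.

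For this afternoon, if you're stuck with the new glass, save your program and work on a copy. Adjust only the heat, in steps of about 10, until the pull time centres on its old value. More heat generally gives a shorter pull and higher resistance. Then pull 15–20 capillaries, keep the left and right halves separate in case one side is better, and measure those with the most normal pull times first. Tap out bubbles before rejecting a high reading, and store the good ones covered with their tips in solution.

If the first ten give you nothing usable, borrow another puller and take known good glass with you.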